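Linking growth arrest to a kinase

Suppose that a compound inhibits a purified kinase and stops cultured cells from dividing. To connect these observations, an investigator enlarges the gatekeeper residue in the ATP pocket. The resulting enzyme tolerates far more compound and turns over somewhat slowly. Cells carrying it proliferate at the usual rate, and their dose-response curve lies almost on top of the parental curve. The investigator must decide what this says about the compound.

The telling detail is that a slow enzyme supports normal proliferation. The cells may have activity to spare, or they may be drawing more heavily on a second kinase. If the compound inhibits that kinase as well, added sensitivity can cancel or outweigh the engineered resistance. Overlapping curves therefore cannot establish off-target action.

Quantify the defect by measuring drug-free phosphorylation of a separate substrate per unit of enzyme, and switch to a more active resistant allele if one exists. Identify candidate backups by testing the compound against related and coexpressed pathway kinases.

Then repeat the curves in independent clones with four agents: the original compound, a selective backup inhibitor, a backup-sparing target inhibitor that the mutant resists, and an unrelated drug. Express each result as mutant EC50 divided by parental EC50, with enough replication to detect 1.5-fold changes.

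Ratios above one that are specific to target inhibitors favor on-target action. Hypersensitivity to the backup inhibitor, absent with the last two agents, points to compensation and a confounded comparison. Because this interpretation rests on sparse pharmacological evidence, check that restoring full activity abolishes the hypersensitivity.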